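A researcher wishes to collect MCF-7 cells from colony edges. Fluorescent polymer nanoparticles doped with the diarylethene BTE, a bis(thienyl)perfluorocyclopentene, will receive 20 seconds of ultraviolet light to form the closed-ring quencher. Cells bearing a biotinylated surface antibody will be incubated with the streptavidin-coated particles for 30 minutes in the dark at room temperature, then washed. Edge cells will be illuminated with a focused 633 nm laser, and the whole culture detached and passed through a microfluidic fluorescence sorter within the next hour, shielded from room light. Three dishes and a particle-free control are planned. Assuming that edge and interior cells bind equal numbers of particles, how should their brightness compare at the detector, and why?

The particles are switched off before labelling, so the closed ring must survive roughly 90 minutes until sorting. If it reopened spontaneously, as the coloured forms of many photoswitches revert, interior cells would brighten and the contrast would fade. However, bis(thienyl)perfluorocyclopentenes of this kind are thermally stable in both forms at room temperature for far longer than this. Reopening requires light, and the sample is shielded. The sorter's excitation beam acts on each cell only briefly, and ring opening has a low quantum yield, so ordinary readout should preserve the difference.

On interior cells, BTE therefore stays closed and continues to quench the polymer by energy transfer. On edge cells, the closed form absorbs the 633 nm light and opens, losing its visible absorption and restoring fluorescence. That state also persists through detachment.

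With equal particle numbers, edge cells should be distinctly brighter and can be collected with an intensity gate. Interior cells should be dim, though probably above the particle-free control because quenching is incomplete.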